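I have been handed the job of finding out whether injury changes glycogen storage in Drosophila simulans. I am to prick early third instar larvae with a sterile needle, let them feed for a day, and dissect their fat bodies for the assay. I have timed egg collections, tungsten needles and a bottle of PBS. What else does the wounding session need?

I need survivors with intact fat bodies, so I need mineral oil. Larvae are pressurized, and those pricked in PBS regularly expel gut and fat body, even in skilled hands. Oil helps keep the organs inside. I will puncture them submerged in oil, leave them in it on ice for ten minutes, and then return them to food. My unwounded controls will get the same oil and chilling. This rests on qualitative bench experience, so I will first count protruding organs and next-day survivors in a small batch of my simulans.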